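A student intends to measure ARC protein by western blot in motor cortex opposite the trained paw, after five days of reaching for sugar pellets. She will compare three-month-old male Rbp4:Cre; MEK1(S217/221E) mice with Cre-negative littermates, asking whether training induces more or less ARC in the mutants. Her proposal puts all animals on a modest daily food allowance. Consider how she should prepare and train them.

Rbp4:Cre acts in the liver as well as the cortex. These mutants have enlarged livers and, judging from anecdote alone, can sicken and die under modest food restriction for reasons still unexplained.

Question 1. Would keeping them above 90% of initial weight make her proposal safe?

She cannot rely on it, because that threshold has no demonstrated protective effect here. Illness could also distort both practice and ARC levels.

Question 2. What should replace the allowance?

After tracking weight, condition and survival in freely fed mice of testing age, she should set humane endpoints. She should then fast healthy mutants and controls for only 2-4 hours, beginning at 2, before one 5-minute session daily. Both groups learn in five days on this schedule, although improved survival remains only a hope.

Question 3. What determines whether she continues?

She needs steady weight, good condition and enough reaches to score. If she sees those, she should finish training on that schedule. If mutants become ill, she should stop fasting them.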